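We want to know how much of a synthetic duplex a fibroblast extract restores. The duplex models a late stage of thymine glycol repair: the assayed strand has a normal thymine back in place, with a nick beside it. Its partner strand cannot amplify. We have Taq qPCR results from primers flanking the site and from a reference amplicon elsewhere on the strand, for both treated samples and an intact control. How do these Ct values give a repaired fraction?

When thymine glycol remains in a template, Taq sometimes copies through it, which calls for a primer ending one nucleotide past the lesion. Here, however, unrepaired strands are nicked and separate into two pieces on heating. The ordinary flanking primers are right.

Of N recovered strands, let a fraction f be sealed. The test amplicon starts from fN templates and the reference from N. With near-perfect doubling, ΔCt = Ct(test) − Ct(reference) equals −log₂f plus an assay constant. Subtracting the intact control's ΔCt removes that constant, giving ΔΔCt = −log₂f. Therefore f = 2^(−ΔΔCt).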